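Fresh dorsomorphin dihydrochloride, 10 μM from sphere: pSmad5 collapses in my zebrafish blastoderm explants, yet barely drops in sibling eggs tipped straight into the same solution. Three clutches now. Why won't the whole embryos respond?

Most likely it's the chorion. Your explants show that the drug is active, but at 10 μM this salt can be much less effective with chorions on, probably because less reaches the cells. Remove them before dosing, using 0.5 mg/mL pronase followed by three washes in E3.

To confirm the cause, split one clutch into intact and dechorionated embryos, treat with 10 μM from sphere in agarose-coated dishes, and stain for pSmad5 at shield alongside vehicle controls and treated explants. Buffer to pH 7.4, since acidity reduces uptake of this weak base.

If dechorionation restores the response, make it routine. If not, the sealed enveloping layer may be limiting entry or the yolk soaking up compound, so start during cleavage and try 10, 20 and 40 μM with 0.5% DMSO, watching for toxicity. Should that fail, try DMH1 or inject noggin mRNA.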